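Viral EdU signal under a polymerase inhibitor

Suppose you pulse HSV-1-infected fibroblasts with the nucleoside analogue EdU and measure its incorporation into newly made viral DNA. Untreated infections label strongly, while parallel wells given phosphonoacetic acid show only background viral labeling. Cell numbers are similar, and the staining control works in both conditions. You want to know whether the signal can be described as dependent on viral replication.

Marking this result as inconclusive would discard a valid control. Polymerase blocks can mislead when the readout is a host response, such as tRNA induction, because they reduce viral RNA as well as DNA synthesis. Those cases call for another kind of nonreplicating virus, such as an ICP4 mutant.

Your readout is viral DNA synthesis itself, so its disappearance directly reports lost replication. No additional mutant or RNA comparison is needed. Subtract background, compare treated with untreated wells, and report the labeling as replication dependent.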